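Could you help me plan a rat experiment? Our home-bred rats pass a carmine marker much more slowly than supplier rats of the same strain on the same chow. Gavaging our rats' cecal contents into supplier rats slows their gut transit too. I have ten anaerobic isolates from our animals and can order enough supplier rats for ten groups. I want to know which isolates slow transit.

Transfer results like yours arise when a driver arrives together with its whole community. Given alone, it may need partners that supplier or germ-free rats lack, so it could test negative. Use your home-bred rats as recipients.

First find an antibiotic that abolishes their slow transit and, by sequencing, depletes your candidates while sparing other residents. Confirm that transit stays fast after withdrawal for the length of your assay. Then treat a new cohort, stop the drug, and gavage each group with one isolate daily for eight days.

Give saline to untreated and antibiotic-only home-bred rats, and score transit time as (isolate − antibiotic-only) / (untreated − antibiotic-only). Scores near one mean full restoration. Include an unrelated commensal to check specificity.

The evidence for this approach comes from one mouse trait, so pilot the doses and check that all ten isolates together restore slow transit. If no drug suppresses it durably, use pools and leave-one-out mixtures in supplier rats, where single-isolate negatives remain inconclusive.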